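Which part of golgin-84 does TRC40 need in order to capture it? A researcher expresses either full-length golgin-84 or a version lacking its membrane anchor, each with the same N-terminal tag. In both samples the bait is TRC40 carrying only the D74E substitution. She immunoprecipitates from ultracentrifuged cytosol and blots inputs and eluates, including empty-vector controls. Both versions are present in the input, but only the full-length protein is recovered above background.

Both samples use a bait with its native groove lining, because D74E affects ATP hydrolysis. That determines how the signals can be compared.

At low occupancy, the background-corrected eluate signal is approximately E = k × B × C. Here B is recovered bait, C is available prey, and k describes how well that groove captures and retains that prey. Rearranging gives k = E/(B × C).

If the control were L190D/I193D, we could not assume that its k was zero. Added charges can change the groove's selectivity, and golgins with a central transmembrane histidine remain bound, possibly through electrostatic attraction. Interpreting that retention would require the opposite-charge L190K/I193K mutant.

Here no charge has been added to the groove, so any difference in k follows from the change to the prey. The ordinary comparison therefore applies. Calculate E/(B × C) for each version, using the input band for C, and divide the truncated value by the full-length value. A ratio near zero means that capture requires the membrane anchor. She can report that conclusion without making further baits.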